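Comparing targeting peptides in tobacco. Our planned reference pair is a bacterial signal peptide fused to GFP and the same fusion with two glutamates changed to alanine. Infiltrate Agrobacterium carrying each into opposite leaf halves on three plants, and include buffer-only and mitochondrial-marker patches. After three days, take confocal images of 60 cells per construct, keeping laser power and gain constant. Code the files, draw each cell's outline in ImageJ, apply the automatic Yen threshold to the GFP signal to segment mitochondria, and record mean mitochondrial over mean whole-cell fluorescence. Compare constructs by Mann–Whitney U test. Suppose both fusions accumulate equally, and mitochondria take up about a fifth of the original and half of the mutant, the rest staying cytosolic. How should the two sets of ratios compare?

Yen thresholding sets a cutoff from each image's histogram, and the ratio then measures how bright the selected pixels are relative to the cell. Mitochondria occupy little of the cytoplasm, so even a fifth of the GFP should make them stand out. Could the mutant score higher simply through a larger mask? Because we record a mean, adding dimmer pixels would lower its score. Mask differences may alter the gap, but are unlikely to erase a 2.5-fold difference in uptake.

Both sets should therefore lie above one, with the mutant clearly higher, by roughly two- to threefold if the masks are similar. The Mann–Whitney test should readily detect that shift.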